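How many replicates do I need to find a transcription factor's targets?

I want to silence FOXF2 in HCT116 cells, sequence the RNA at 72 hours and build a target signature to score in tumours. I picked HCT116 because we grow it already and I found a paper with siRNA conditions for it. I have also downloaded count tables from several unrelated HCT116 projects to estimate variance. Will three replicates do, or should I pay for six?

**Best answer:** First use those tables to see whether HCT116 makes FOXF2. A published knockdown does not establish that. If the transcript is missing, extra replicates will just give you a more precise signature of off-target effects.

Keep only the untreated or vehicle samples. These are good evidence because nobody selected them for a FOXF2 result. In each, divide the FOXF2 count by the protein-coding total and multiply by 1,000,000. Do likewise for TBP, a modestly expressed housekeeping gene, and trust a zero only where TBP is well detected.

If FOXF2 stays below about one part per million across projects, believe that over the single paper and look for an expressing line.

Before booking sequencing, test your own cells by intron-spanning qPCR with positive, no-reverse-transcriptase and no-template controls. Read the raw Cts, since normalizing makes even a trace equal one. Be wary of the mid-thirties, or a lag of roughly five or more cycles behind TBP. Confirm protein with a validated antibody. Convincing expression in your stock overrides the tables, and once you have it, replicate numbers are worth discussing.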